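Dear student,

A leaf injected with a certain wall-digesting enzyme goes soft within hours if the buffer is acidic. Near neutrality, it merely yellows over days. Other enzymes of this family, the pectate lyases, prefer alkali, so whoever picks a common buffer also helps to pick the winner.

Nursery growers meet something similar with the stony seeds of Cordia boissieri. The hormone gibberellin alone is the best pretreatment in dishes, yet outdoors it loses to a combined treatment, perhaps because watering leaches it away. Each ranking belongs partly to its test conditions. Now to your project.

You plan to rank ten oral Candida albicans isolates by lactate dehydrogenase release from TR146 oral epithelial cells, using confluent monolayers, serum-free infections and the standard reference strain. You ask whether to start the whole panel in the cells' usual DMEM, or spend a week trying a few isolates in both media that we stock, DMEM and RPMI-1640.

Your isolates are as varied in origin as those enzymes, and DMEM, like the dish, is simply convenient. If it holds back their hyphae, you will mistake damaging strains for mild ones.

On A431 cells, most vaginal isolates cause no reproducible damage in serum-free DMEM, where they filament poorly, although the reference works. RPMI lets them be told apart. I can only suspect this of your oral system, so spend the week. Compare both media without serum or phenol red, starting at one yeast per 100 cells for 24 hours. Inspect the hyphae, and keep uninfected wells in each medium. If RPMI brings out damage that DMEM misses and the monolayers tolerate it, run the panel in RPMI.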